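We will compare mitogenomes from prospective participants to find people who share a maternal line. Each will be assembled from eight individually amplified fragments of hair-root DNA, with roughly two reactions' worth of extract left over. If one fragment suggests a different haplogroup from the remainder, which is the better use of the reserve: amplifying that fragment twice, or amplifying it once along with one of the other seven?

Think about how much of the result each option traces back to the person. When a result is pieced together from different tubes, a disagreement has two sides, and either may have been misassigned. More replication on one side makes you surer of that side while the other remains exactly as uncertain.

Two matching repeats would thus show that the odd fragment is in the extract. They would leave open whether the other seven came from another participant. If they did, you could miss a true maternal relative, or link your participant to the stranger whose fragments you had read. The odd fragment is more often the misplaced one, but you cannot rely on that for an individual.

Take your second option. That single fragment may be the only one from the right person, and no number of repeats will validate the rest. Use one reaction from the original extract for the complete odd fragment and its overlaps. Use the other for a majority fragment with clear differences between the two haplogroups, and classify each on its own. If the odd one now agrees with the confirmed majority, replace all of it. If it reproduces and the majority changes, collect more hair and resequence the whole genome before making comparisons.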